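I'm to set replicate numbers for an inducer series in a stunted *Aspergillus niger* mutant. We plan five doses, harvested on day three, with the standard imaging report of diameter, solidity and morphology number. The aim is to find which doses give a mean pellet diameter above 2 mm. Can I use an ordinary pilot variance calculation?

That report includes a composite, and composites can mislead when their parts disagree. I think of mice that switch sides after errors when attentive, yet seem to repeat errors once inattentive spells are mixed in. Here, patchy regrowth could lower solidity, offset the improving aspect ratio and hold morphology number flat through real rescue. No amount of replication would cure that.

But it could only mislead me if the decision passed through that score. Ours rests on diameter, measured directly, and a mean above 2 mm qualifies whatever the shape terms do. I'll estimate the variation between flask mean diameters in a pilot, and choose the flask number for the precision we need, as usual.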